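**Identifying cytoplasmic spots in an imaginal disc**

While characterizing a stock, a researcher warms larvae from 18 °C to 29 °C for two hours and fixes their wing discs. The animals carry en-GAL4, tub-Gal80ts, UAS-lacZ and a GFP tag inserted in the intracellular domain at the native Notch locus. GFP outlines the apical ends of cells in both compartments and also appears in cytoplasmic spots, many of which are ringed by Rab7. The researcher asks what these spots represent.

The tag is at the native locus, so the fluorescent receptor is made under Notch's own promoter. Gal80ts governs only lacZ in this stock. The GFP therefore shows a standing population of molecules that has been synthesized, delivered and internalized throughout development.

This matters because spots seen after two warm hours can mean something else. When the tagged receptor itself is a UAS transgene newly released from Gal80ts, it can appear in a few isolated cells, where it still occupies perinuclear endoplasmic reticulum. Such puncta are easily misread as endosomes, and they mark the starting point for following new protein through a single cell. Here the shift did not start production of the tagged receptor, so that concern does not apply.

The Rab7-ringed spots can be read in the usual way, as Notch in late endosomes. Check the overlap in individual optical sections, since projections can superimpose unrelated objects. Include single-label controls for bleed-through, and stain for Rab5 to see whether the remaining spots are early endosomes.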